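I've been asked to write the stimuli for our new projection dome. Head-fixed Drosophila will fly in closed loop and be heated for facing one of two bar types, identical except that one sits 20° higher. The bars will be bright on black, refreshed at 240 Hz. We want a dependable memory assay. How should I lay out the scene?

The specification gives the difference between the cues but leaves their shared position free. It's tempting to treat such a setting as neutral. Yet equally distinguishable stimuli needn't be equally memorable in different parts of the visual field.

By default I'd straddle the horizon. In a cylinder with a black background, patterns centered at or below eye level can yield almost no memory while heat avoidance persists. That is unexplained, and may not carry over to a dome, but I risk building an insensitive assay that looks fine during training.

I'll begin with the pair averaging 10° above the eye's equator, the empirical starting value for this task, so the centers go at 0° and +20°. Every head gets measured and leveled. Next I'll shift the average from −20° to +30° in 10° steps, using different flies for each. I'll select on (safe time − punished time)/total time with the heat off, and repeat the best setting in new flies.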